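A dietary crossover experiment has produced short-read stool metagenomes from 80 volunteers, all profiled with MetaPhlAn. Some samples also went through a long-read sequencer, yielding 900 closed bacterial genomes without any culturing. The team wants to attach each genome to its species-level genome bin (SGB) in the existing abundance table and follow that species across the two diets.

Consider how a row in the table arises. An organism's DNA becomes reads, some reads match marker genes, and the profiler credits the SGB that owns those markers. Average nucleotide identity (ANI) instead compares all the sequence that two genomes share. These rules can select different bins even within one database release. Because close relatives share markers, a whole bin can disagree together, so joining by ANI gives all its members false absences or another bin's abundances.

The label you need is therefore the one that a genome's own reads would receive. The procedure follows from this.

1. Group the genomes provisionally by running FastANI against that release's SGB centroids, or representatives where centroids are missing. Accept the best hit with ANI above 94% and matched fragments exceeding 30% of query fragments. These are working cutoffs for gut bacteria.
2. Since strong ANI cannot guarantee agreement, draw random members from every bin, and add all failures. Three to five per bin is an untested starting point.
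3. Simulate short reads from each separately with ART, at tenfold coverage and the read length of the profiled metagenomes.
4. Profile them with the original version, database and settings. Expect one dominant SGB, since several substantial hits suggest contamination or ambiguous markers.
5. Cross-tabulate the labels. Keep agreements, and relabel a whole bin when all tested members receive the same alternative. If results are mixed, profile every member and decide individually.
6. Give ANI failures their profiler label, and exclude genomes that neither route assigns.
7. Record both labels and your choice, then join on the printed identifier, including any group suffix.

Finally, revisit bins that you assembled often but never see in the table. If a genome's own reads go undetected, its abundance is unknown. None of this establishes which taxonomy is correct.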